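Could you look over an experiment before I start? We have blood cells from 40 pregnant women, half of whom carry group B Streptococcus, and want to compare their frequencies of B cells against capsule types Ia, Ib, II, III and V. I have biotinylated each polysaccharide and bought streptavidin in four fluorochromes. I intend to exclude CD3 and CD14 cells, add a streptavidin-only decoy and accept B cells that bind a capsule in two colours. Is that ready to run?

It needs one important addition, which is to block Siglec-9 before adding the probes. These capsules end in α2,3-linked sialic acid, and some B cells bind several of them, apparently through Siglecs. They are real B cells holding the polysaccharide itself, so they survive your dump, ignore your decoy and appear in both colours. Counting them inflates your frequencies, while simply discarding them may lose specific cells.

1. Assign five of your six colour pairs to serotypes, keeping one empty.
2. Prepare each colour separately by adding streptavidin gradually to a 4:1 molar ratio of polysaccharide to streptavidin. Quench with 28 µM biotin, and clear aggregates at 2,500 × g for five minutes.
3. Give the cells viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA.
4. Stain surface markers on ice for 20 minutes and wash.
5. **Add unlabelled anti-Siglec-9, such as MAB1139, at 10 µg/mL.** The timing is unsettled, but try 15–20 minutes on ice with no wash.
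6. Keep back a no-multimer aliquot. Stain the remainder for 30 minutes on ice, titrating around 2.5 µg/mL, then wash.
7. **Score a cell only if it has its serotype's two colours and no other probe colour.** Tabulate cross-reactive cells separately.

The evidence for this block is limited and gives no correction factor, so run several women's cells with and without it. Cross-reactive cells should decrease while single-serotype cells remain. Any cross-reactivity left over may be genuine.

Also compete with unmodified capsule at 100 µg/mL for 30 minutes, expecting only the matching population to drop. Include a mismatched capsule, since free polysaccharide can occupy Siglecs too. Verify each probe on antiserum-coated beads, and use the empty pair to set your detection limit, which can reach about one per 100,000 B cells.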